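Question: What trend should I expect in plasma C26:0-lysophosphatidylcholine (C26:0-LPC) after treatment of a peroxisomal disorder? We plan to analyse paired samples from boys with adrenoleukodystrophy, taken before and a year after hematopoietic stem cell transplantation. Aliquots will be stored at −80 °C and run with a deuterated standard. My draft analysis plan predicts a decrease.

Best answer: You're predicting a change in one circulating lipid after restoring only some of the body's cells. Such predictions can fail when treatment leaves that lipid's own supply and disposal in the same balance. In Pex1 mutant mice given liver-directed correction, for example, C26:0-LPC stays high for months although total liver C26:0 nearly normalizes, and the explanation isn't known.

That concerns liver correction of a biogenesis defect, however. Your patients will have their blood-forming cells replaced for adrenoleukodystrophy, and that treatment is known to lower circulating C26:0-LPC. Your expectation thus rests on the same disease, therapy and pool that you will be studying.

Keep the predicted decrease, which needn't mean a return to the reference range. Run each boy's samples together as usual, and report the mean paired change with its confidence interval.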